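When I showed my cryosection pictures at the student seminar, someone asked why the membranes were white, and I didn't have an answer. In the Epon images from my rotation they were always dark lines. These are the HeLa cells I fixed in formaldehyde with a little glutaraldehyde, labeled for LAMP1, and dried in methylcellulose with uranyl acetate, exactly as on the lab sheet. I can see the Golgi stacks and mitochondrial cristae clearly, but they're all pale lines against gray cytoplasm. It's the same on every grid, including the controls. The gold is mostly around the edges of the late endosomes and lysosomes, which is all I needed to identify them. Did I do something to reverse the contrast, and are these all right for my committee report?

You didn't reverse anything, and the pictures are fine for your report. White membranes against gray cytoplasm are exactly how thawed cryosections, also called Tokuyasu sections, should look.

The difference comes from the preparation. Your Epon samples were treated with osmium tetroxide, which reacts with membrane lipids and deposits heavy metal in them. Uranyl and lead staining then add more, so the membranes scatter electrons strongly and appear dark. Your cryosections never saw osmium, which is left out because it damages many epitopes. Instead, the uranyl acetate in the methylcellulose lightly stains the proteins and fills the watery spaces, while being largely excluded from the oily interior of the bilayer. The surroundings therefore scatter more than the membrane, which shows up as a pale line. This is called negative contrast.

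Clear Golgi stacks and cristae tell you that the fixation, sectioning and drying went well. The controls look the same because the contrast has nothing to do with the antibodies, and gold around the edges of late endosomes and lysosomes is where LAMP1 belongs, on the limiting membrane.

For the report, a legend like this will head off the question: "Ultrathin cryosections of HeLa cells were immunogold labeled for LAMP1 and embedded in methylcellulose with uranyl acetate. Membranes appear light owing to negative contrast." Add the gold size and a scale bar, and show a control alongside at the same magnification. Don't invert the images to resemble Epon, since that would turn your gold white.

If someone asks again, you can say, "There's no osmium in these, so the uranyl stains around the membranes and leaves them pale."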